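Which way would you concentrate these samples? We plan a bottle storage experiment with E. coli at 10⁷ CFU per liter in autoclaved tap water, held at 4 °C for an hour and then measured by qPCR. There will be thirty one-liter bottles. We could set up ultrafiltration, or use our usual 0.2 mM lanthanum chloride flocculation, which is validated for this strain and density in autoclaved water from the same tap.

Best answer

A validation in sterilized water always makes me check what the real samples are, because pretreatment can change how a method behaves. Lanthanum alone can capture bacteria well from autoclaved tap water and fail to enrich them from fresh, probably owing to inadequate alkalinity. That is why fresh samples get 20 mM bicarbonate first.

For that trap to catch you, though, your samples would have to differ from your validation water. Yours are autoclaved too, with the same source, strain and density, so the validation applies directly.

Use your usual flocculation, which is easier for thirty bottles. Add 2 mL of 100 mM lanthanum chloride per liter, mix for 20 minutes and settle for 60. Remove the upper 900 mL and homogenize the rest before sampling.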